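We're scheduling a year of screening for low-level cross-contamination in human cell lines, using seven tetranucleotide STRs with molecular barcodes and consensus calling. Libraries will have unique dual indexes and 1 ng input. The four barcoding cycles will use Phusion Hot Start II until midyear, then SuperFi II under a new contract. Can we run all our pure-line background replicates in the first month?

Index hopping would be most people's concern, but your unique dual indexes deal with that.

I'd look at the baseline, which is meant to outlast one of the reagents that generates it. When background shifts under a fixed threshold, the shift gets blamed on the samples.

Your background is largely stutter, and your barcoding enzyme changes halfway through. Provisionally, expect reads one repeat short to double, so that clean cultures could seem to acquire a contaminant. Sharing proofreading and a DNA-binding domain doesn't make these enzymes stutter alike, although the reason is unknown. Four barcoding cycles can outweigh the whole adapter PCR, and consensus lowers both enzymes' stutter about threefold without closing the relative gap.

Book a second set of replicates before the changeover. Run the same known single-source DNAs with both enzymes, leaving the adapter enzyme alone, and calculate stutter per locus before and after consensus. Judge each screen against the thresholds for its own enzyme, and reserve DNA to repeat this for every new lot.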